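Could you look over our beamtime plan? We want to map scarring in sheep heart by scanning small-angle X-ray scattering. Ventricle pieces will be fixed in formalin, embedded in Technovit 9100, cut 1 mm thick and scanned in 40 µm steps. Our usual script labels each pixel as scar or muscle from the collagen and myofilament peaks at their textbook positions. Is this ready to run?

Your script describes native tissue, but the beam will meet tissue that has been through several chemical baths. Such treatments can rearrange material while preserving it, so reproducibly that the change passes for biology. Amyloid plaques in some mouse brains, for instance, look diffuse after paraformaldehyde and formic acid, possibly because they are too weakly fixed, although human plaques tolerate that treatment.

In your protocol I would question the resin. If it disturbs collagen's regular repeat, you will underestimate scar, and if it shrinks the filament lattice, muscle will go unlabelled too.

Both can happen in formalin-fixed bovine skeletal muscle. In Technovit 9100, collagen peaks can vanish, for unknown reasons and despite collagen's toughness, while the two muscle peaks survive at about 1.4 times their native scattering vector, q. The evidence is thin, so for heart this is a suspicion to test first.

Scan a visibly scarred region at your working thickness in three states: unprocessed, withdrawn just before embedding, and embedded. An ethanol-only piece won't predict the outcome. Divide the unprocessed muscle peak positions by 0.7 for starting guesses, and allow generous bounds. Fit collagen only if profiles summed along the fibre direction show orders of a 64–67 nm period. If they don't, map the scar in tissue kept in formalin alone.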